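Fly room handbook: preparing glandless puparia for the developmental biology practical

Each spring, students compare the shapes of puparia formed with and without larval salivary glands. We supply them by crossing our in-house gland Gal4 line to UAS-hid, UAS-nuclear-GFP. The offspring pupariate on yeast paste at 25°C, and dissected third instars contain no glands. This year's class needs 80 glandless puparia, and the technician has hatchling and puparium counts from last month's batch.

Use the established cross. A replacement is needed when hid kills every larva, as happens with AB1, C147, T155 and 34B, probably through expression in vital tissues. The remedy then is unshocked, GawB-derived hsp70-Gal4 below 30°C. Our line already gives living animals without glands, which is a stringent test of specificity.

1. Calculate the fraction p that pupariated last month. Collect at least 80/p hatchlings, using the lower confidence limit for p to allow for uncertainty.
2. Set up the usual parents at 25°C, because Gal4 activity varies with temperature and those counts apply to these conditions.
3. Cross the driver to UAS-nuclear-GFP alone to provide controls with intact glands.
4. Supply fresh paste made from roughly equal parts dry yeast and water. Keep it moist, since the glands are thought to lubricate food.
5. Dissect a few spare larvae to catch stock mix-ups. Only controls should have glands.
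6. Check controls for fluorescence elsewhere, because survival cannot exclude expression in dispensable tissues.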